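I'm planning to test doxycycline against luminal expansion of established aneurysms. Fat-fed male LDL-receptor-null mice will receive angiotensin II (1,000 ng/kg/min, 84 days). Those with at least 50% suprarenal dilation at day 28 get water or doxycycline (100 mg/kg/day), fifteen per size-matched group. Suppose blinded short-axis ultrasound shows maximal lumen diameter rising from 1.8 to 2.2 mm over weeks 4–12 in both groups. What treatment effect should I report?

Let's draw the aneurysm in cross-section, with the lumen inside and the remodelled wall and any thrombus around it. Our measurement captures the widest part of the lumen. Could doxycycline change wall thickness or lesion length without our seeing it? It could, and that would matter for a claim about total aneurysm volume. But our question is luminal expansion, which we are measuring directly. To conceal a benefit on that endpoint, we would need a treatment-specific error in locating the lumen's edge amounting to a good part of 0.4 mm. That is unlikely with blinded imaging of vessels this large.

Next, we chose mice for having dilated aortas, so could regression to the mean distort their subsequent growth? It might slightly, but both groups passed the same threshold and were matched for size, so it should cancel in the comparison. The controls also continued to expand, which gave the drug some progression to prevent.

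Now we do the subtraction. Each group goes from 1.8 to 2.2 mm, gaining 0.4 mm, or about 22%, over eight weeks. The difference between those gains is zero.

We should report an estimated treatment effect of 0.0 mm: doxycycline at 100 mg/kg/day did not detectably slow luminal expansion of established aneurysms between weeks 4 and 12 in this model. We attach a confidence interval calculated from the individual mice's changes, since the means alone cannot tell us how large a benefit remains compatible with the data.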